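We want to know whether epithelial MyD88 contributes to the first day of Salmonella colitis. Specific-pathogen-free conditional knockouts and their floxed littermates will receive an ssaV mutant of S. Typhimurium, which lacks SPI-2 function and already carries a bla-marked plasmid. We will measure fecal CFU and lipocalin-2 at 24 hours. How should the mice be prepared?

Gavage 20 mg ampicillin 24 hours before infection, after confirming the strain's resistance. This follows from how the readouts arise. CFU reflects luminal growth, whereas lipocalin-2 reflects the response to SPI-1-driven invasion. That response depends on which microbiota survives pretreatment. The customary streptomycin can therefore yield full colonization with barely any colitis, despite intact SPI-1. A knockout cannot reduce a response that controls never mount, so you need ampicillin's stronger signal, potentially about a hundredfold higher. Evidence covers few colonies, so first check that your controls comfortably exceed 200 ng/g on day one.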